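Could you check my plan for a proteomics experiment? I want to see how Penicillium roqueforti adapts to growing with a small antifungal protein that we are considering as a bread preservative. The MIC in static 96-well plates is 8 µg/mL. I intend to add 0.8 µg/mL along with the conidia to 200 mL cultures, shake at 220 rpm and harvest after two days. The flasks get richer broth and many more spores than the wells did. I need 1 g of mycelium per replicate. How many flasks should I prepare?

Settle the dose before counting flasks, because MIC/10 may leave you nothing to harvest. In strongly shaken cultures dosed at inoculation, an antifungal protein can stop growth at about MIC/60 and cut biomass by about 95% near MIC/130. Richer broth and extra spores may not protect the culture.

1. Run a pilot with your final flasks, volume, shaking, broth, inoculum and harvest time.
2. Use twofold steps from MIC/16 to about MIC/1,000, which for you is 0.5 to 0.008 µg/mL, plus an untreated control. Extend the series in either direction until it brackets partial growth.
3. Weigh the mycelium and choose a dose that inhibits reproducibly while leaving enough to extract.
4. Divide 1 g by the treated yield per flask and round up. A yield of 0.15 g would mean seven flasks per replicate.
5. Check that the treated-to-control biomass ratio in the main run matches the pilot.

The evidence for this gain in potency is limited to one protein and one fungus, so let your own weights decide the dose.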